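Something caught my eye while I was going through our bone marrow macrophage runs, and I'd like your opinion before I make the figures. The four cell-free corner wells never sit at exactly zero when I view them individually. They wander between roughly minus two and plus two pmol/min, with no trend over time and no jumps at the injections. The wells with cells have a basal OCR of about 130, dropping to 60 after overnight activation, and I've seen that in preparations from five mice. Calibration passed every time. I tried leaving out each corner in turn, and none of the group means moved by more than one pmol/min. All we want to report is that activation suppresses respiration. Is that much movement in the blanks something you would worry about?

No, I wouldn't worry about it. Blanks wandering by two pmol/min either way, without drift or injection jumps, are showing ordinary measurement noise. The software subtracts their average, so individual corners are expected to scatter around zero. Your effect is about 70 pmol/min across preparations from five mice, and leaving out any corner shifts the means by one at most.

Keep all four blanks and go ahead with the figures:

1. Show a representative OCR trace with the standard background correction, stating what the error bars represent.
2. Plot basal OCR as five pairs of connected points, averaging the replicate wells for each mouse and condition. If you injected rotenone and antimycin, subtract the remaining OCR to report mitochondrial respiration.
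3. Use a paired t test with n = 5, assuming each preparation was split between conditions, and give the mean decrease with its 95% confidence interval.

In the legend, say whether rates are per well or normalized to cell number, so readers know how to interpret the roughly 54% reduction. The blanks need only a sentence in the methods, such as "OCR was background corrected using four cell-free wells per plate."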